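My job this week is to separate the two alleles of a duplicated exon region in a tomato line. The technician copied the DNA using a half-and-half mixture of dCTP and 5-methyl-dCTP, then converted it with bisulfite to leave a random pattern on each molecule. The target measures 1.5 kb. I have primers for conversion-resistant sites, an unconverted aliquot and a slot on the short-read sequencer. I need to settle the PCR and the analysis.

The target is just 1.5 kb, and the conversion was done with bisulfite. That settles my nucleotide choice. I would include 5-methyl-dCTP in the PCR for templates of about 10 kb coming out of TET2 and APOBEC, since those can fail with ordinary dNTPs. No such requirement has been shown for bisulfite-treated DNA, and I am well below the roughly 5 kb ceiling that bisulfite damage imposes. I will amplify in the normal way.

1. I will take a polymerase that reads uracil, because the unprotected cytosines have been deaminated.

2. Each 50 µl reaction will get converted template, polymerase, 1× buffer, about 2 mM total magnesium, 0.3 µM of each primer and 200 µM of each standard dNTP. I will include a water blank to reveal contamination.

3. Subject to the enzyme's instructions, I will begin with two minutes at 94 °C. Each cycle will have 15 seconds at 94 °C, 30 seconds of annealing suited to the primers, and about two minutes at 68 °C.

4. I will remove small portions between 15 and 30 cycles and run a gel. The earliest point with enough 1.5 kb product sets my cycle number. Should the band be faint, I will look first at DNA recovery, bisulfite damage and annealing.

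5. I will prepare libraries from the product, aiming for 100-fold coverage or more per template. The unconverted aliquot gets sequenced too, so that I can recover the original bases.

6. In the reads, I want to see about 40–60% of cytosines converted. The number of different patterns will tell me approximately how many starting molecules I captured.

7. Finally, I will set aside molecules that jump between alleles as probable PCR chimeras, and call each allele from a consensus of ten or more templates to remove copying errors.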